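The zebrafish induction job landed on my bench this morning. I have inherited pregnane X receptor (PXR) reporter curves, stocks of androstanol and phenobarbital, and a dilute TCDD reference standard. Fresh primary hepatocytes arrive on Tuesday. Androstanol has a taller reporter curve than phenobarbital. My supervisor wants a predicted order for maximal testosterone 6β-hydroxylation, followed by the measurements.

My first instinct is to copy the reporter order, but those curves are only good for placing my doses. Hepatocytes might break down a steroid that persists in reporter cells. That is unproven, so I'll replenish androstanol in spare wells and see whether activity rises.

I'll predict TCDD first, phenobarbital second and androstanol last, with roughly twofold steps between them. The evidence is slim, so I'll label this provisional. Fish lack the constitutive androstane receptor, but phenobarbital can still activate PXR if I add enough.

I need series bracketing about 0.15 nM TCDD, 20 μM androstanol and 0.9 mM phenobarbital, the last reaching 3 mM. I'll expose for 48 hours, confirm viability, and fit Hill curves, comparing midpoints and maxima separately with the reporter's.

I also want ethoxyresorufin O-deethylase activity alongside. If TCDD raises both activities with the same potency, far below its PXR range, that points to the aryl hydrocarbon receptor. The other two should leave that marker flat. Flurbiprofen will be my second substrate, and there phenobarbital may come top.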